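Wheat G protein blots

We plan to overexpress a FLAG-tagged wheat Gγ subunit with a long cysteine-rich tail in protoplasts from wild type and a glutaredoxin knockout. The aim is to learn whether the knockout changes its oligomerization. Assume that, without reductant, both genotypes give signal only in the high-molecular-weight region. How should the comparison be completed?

1. Withhold a verdict, since all-oligomer lanes can hide a genotype difference.
2. Match expression, protein concentration and loading in reductant-free lysates, so that abundance doesn't confound the comparison.
3. Try partial reduction at 4% final β-mercaptoethanol, keeping time and temperature identical so that lanes are comparable.
4. Look for monomer and oligomer together, as this dose is untested for wheat. Lower it for both genotypes if only monomer appears, or raise it if only oligomer does.
5. Compare oligomer/(monomer + dimer + oligomer) across independent preparations, reporting it as oligomer remaining after treatment.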